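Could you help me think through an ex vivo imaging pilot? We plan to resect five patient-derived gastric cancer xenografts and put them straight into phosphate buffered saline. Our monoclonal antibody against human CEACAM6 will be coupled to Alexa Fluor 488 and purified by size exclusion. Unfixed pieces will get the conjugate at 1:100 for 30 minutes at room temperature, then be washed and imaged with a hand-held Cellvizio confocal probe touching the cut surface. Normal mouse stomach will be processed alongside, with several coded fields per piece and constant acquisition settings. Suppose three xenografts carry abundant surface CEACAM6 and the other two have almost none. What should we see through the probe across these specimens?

You should see bright fluorescence outlining tumour cells and glands in the three CEACAM6-rich xenografts, while the other two and the normal mouse stomach stay dim. Expect some patchiness where fields cross stroma or necrosis.

CEACAM6 is anchored to the outside of the cell membrane, so the antibody can reach it without fixation or permeabilisation. In 30 minutes it will label mainly the outermost cell layers, which a shallow-focus probe samples. Size exclusion removes free dye, and washing removes unbound conjugate. Mice have no CEACAM6, so their stomach offers no specific target.

Fresh tissue does emit some green light under 488 nm excitation, largely from flavins and connective tissue. To confuse this comparison, that glow would have to rival a bright dye concentrated on an abundant surface antigen. It is normally much weaker, especially without aldehyde fixation, and does not trace cell membranes. It is also shared by the two low-expressing tumours, which show you the background at identical settings. Your coded fields should therefore separate readily into three positive and two essentially negative xenografts.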